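When does an easier test give a worse answer? Some yeast strains adapted to ferment xylose in acetic acid outperform their parent after growth on glucose, yet look unremarkable after growth on xylose. Possibly their strength is changing sugars under stress, which the second test never demands.

Similarly, bacterial inoculation can increase shoot formation in needle-pricked camelina embryos while doing nothing for intact ones, for unknown reasons. Both examples rest on limited evidence, but they share a pattern in which removing a hardship conceals a difference.

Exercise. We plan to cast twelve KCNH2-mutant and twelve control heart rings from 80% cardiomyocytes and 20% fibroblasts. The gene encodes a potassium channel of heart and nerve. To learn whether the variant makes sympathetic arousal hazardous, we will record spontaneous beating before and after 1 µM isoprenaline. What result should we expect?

Solution. The design enters a natural sequence partway through. Whatever depends on the earlier steps has no chance to show, and so is underestimated. Isoprenaline bypasses nerve firing as xylose preculture bypasses the sugar switch, and the rings, like unpricked embryos, never meet the revealing challenge. Expect faster beating, probably without irregularity, and a temptation to declare the variant safe.

The details could not be guessed from yeast or plants. KCNH2 variants can make sympathetic neurons fire excessively. In innervated mutant tissue, isoprenaline actually makes the rhythm more even, while exciting the neurons makes it erratic, and propranolol does not prevent this.

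To answer the intended question, fuse day-40 sympathetic organoids of matching genotype to four-week rings and wait six weeks. Block cholinergic effects with 100 nM atropine, then add 30 µM nicotine. Calculate the standard deviation of interbeat intervals over the first 30 seconds, and compare it with baseline and between genotypes.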